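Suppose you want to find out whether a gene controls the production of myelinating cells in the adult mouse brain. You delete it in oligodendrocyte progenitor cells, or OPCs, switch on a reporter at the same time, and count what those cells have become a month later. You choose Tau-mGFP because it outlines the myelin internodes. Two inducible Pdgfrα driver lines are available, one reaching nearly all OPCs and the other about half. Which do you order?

You order both, because they have different jobs. Specificity belongs to the driver and reporter together. The efficient Kang CreER line is clean with Rosa26-YFP, yet with Tau-mGFP it can turn so much of the brain green that you cannot pick out your cells, whether you wait a week or a month. A single tamoxifen dose is unlikely to save you. The evidence is slim, and recombination in neurons is only a possible explanation.

So you trace with the weaker Rivers CreERT2 line. First look for distinct cells at days 7 and 30, with vehicle and Cre-negative controls. Then sort your green cells. PDGFRα marks progenitors, internodes mark myelinating cells, and cells with neither are premyelinating. Check that progenitor labeling matches across genotypes, and measure deletion separately.

Now, half the progenitors may still have the gene, so would you trust a negative result? Test it in Kang mice without Tau-mGFP. From day 7, provide 0.2 mg/mL EdU in their water for about 24 days, check that almost every OPC is labeled, and compare densities of EdU-positive, CC1-positive oligodendrocytes.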